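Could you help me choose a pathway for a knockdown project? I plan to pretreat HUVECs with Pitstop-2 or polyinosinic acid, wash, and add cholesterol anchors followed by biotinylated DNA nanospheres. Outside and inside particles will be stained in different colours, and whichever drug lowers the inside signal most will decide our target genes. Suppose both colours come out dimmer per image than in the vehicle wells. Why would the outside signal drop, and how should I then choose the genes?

Pretreatment with these drugs can lower both signals in endothelial cells, even with cholesterol anchors. The reason for the surface drop is unknown. Each cell might bind fewer spheres, or treatment and washing might leave fewer or smaller cells in view. Because uptake depends on binding, your ranking could favour a drug that barely affects entry.

Start by counting nuclei and outlining the cells. Express each colour per cell and per cell area, and compare it only with the same colour in vehicle wells. If cells are missing or shrunken, repeat with less drug or gentler washes.

If the cells are healthy and the surface drop disappears after this calculation, read uptake as usual. If it persists, I would first try reducing spheres or anchors on vehicle cells until their surface signal matches that of each drug group. Only an uptake deficit that remains at that match should be credited to impaired entry.

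Shortlist genes for drugs that leave such a deficit. If neither does, leave the pathway unassigned and postpone the knockdowns.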